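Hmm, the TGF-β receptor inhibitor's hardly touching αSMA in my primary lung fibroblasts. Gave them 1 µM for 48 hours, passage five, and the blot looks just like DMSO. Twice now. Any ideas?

My best bet is that the cells are already myofibroblasts. By passage five on stiff plastic, lung fibroblasts often maintain αSMA with little TGF-β signalling, and these inhibitors prevent activation much better than they reverse it.

Three other things could contribute, likeliest first:

- The treatment may be too short. αSMA protein turns over slowly, so check ACTA2 mRNA at 24 to 48 hours and protein at four to six days, refreshing the drug every two days.
- The dose may be low or the stock degraded. If it's SB431542, 1 µM is marginal and 10 µM is usual, whereas 1 µM A83-01 should be enough. Use a fresh aliquot.
- The blot may be saturated. αSMA is abundant, so load 2 to 5 µg and normalise to total protein.

The quickest way to separate these is a phospho-SMAD2 blot. Rest the cells overnight in 0.5% serum, then set up DMSO, inhibitor alone, 2 ng/mL TGF-β1, and TGF-β1 with inhibitor added an hour beforehand. Lyse one set an hour after stimulation, with phosphatase inhibitors, and a parallel set at 72 hours for αSMA.

If phospho-SMAD2 still rises with the inhibitor present, increase the dose or replace the compound. If the drug blocks both phospho-SMAD2 and the rise in αSMA, it works, and you were probably looking at existing protein before. If phospho-SMAD2 is blocked but αSMA is high in all four lanes, the cells are already activated.

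In that last case, go back to passage two or three, or grow them on soft, collagen-coated hydrogels of about 1 to 2 kPa. Move them onto gels as early as possible, because fibroblasts retain a memory of stiff culture. Collect RNA alongside for SERPINE1 and COL1A1, which often respond even when αSMA barely moves.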